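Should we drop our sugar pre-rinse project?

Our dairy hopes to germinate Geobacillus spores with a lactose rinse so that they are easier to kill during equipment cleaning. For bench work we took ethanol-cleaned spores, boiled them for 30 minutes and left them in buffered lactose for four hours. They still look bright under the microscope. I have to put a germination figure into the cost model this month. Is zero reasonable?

Germination counts reflect how spores were prepared, and Geobacillus spores boiled after ethanol cleaning can lose almost their entire sugar response. Either treatment alone activates them. Entering zero could therefore cancel the project over a preparation artefact.

Make three independent batches, sporulating for four days at 55 °C, since week-old spores can lose their lactose response. From each, prepare an ethanol-only sample (50%, one hour, 25 °C, four water washes) and a heat-only sample (water washes, 100 °C for 30 minutes, ice). Include untreated and ethanol-then-heat controls, as the supporting evidence is limited.

Test these at 55 °C in your lactose buffer, in 100 mM glucose and in plain buffer. Count the grey and dark share of 100–150 spores at zero and four hours. Use the single treatments to decide whether lactose can trigger germination. Do not count bright spores as killed without plating on rich agar.

Even a good result describes activated spores in buffer. Unactivated spores respond poorly, and behaviour in milk residues is not established, so measure under plant conditions before fixing the model's figure.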